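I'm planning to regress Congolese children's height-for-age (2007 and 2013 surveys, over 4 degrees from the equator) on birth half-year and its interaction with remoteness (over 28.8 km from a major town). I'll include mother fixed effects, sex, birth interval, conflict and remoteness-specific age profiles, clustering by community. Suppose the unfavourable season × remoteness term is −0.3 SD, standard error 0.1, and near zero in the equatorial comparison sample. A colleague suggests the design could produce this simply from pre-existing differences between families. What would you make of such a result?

Mother fixed effects estimate the season effect by comparing siblings born in different halves of the year, so anything constant about a family drops out, including maternal height, long-run poverty and location. The interaction then asks whether that sibling gap is larger in remote places.

So could my worry about pre-existing differences survive that? Poorer remote families might well have more births in the bad season, but that alone can't make one child shorter than their own sibling. I would need something that varies between siblings, tracks birth season and does so mainly in remote areas. Age is the obvious candidate, but you allow remoteness-specific age profiles, and you control for sex and birth spacing too. A general artefact of the specification should also appear near the equator, where you find nothing.

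I'd withdraw the objection, then. The estimate is three standard errors from zero, with a 95% interval of roughly −0.5 to −0.1. I would read it as good evidence that an unfavourable birth season costs remote children about 0.3 SD more than it costs children near towns.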